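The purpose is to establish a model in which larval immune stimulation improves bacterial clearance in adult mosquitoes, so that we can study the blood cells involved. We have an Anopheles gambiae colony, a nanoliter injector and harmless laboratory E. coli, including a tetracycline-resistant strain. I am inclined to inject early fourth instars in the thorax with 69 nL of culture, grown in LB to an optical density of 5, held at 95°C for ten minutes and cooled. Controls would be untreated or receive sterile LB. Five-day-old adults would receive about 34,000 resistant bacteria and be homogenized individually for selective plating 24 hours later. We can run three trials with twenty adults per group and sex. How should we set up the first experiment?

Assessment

The needle wounds the larva, and LB contains yeast extract that may itself stimulate immunity. Comparing LB-injected with untreated animals will reveal their combined effect, so that is covered. Tetracycline in the plates suppresses most resident flora, and it would also exclude any sensitive E. coli left from the larval injection. That means the first inoculum doesn't have to be dead for the adult counts to be interpretable.

Heating concerns me more. Peptidoglycan survives 95°C, so I expect an initial immune response. But killing also turns a continuing infection into a single pulse of material that hemocytes engulf and enzymes degrade. The rest of the fourth instar, pupation and five adult days add up to roughly eight or nine days, with extensive tissue remodeling along the way. A brief rise in antimicrobial peptides or hemocyte activity could easily fade by then. Live bacteria in the hemocoel can persist through metamorphosis and keep supplying a stimulus. I therefore see a substantial risk, though no certainty, that killed bacteria alone would give a negative result where live ones would establish the model.

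Dose then becomes relevant. An optical density of 5 is roughly two to four billion cells per milliliter, so 69 nL delivers around 140,000 to 280,000 bacteria. Given alive, that many could kill weaker larvae and leave adults that merely look better at clearance.

Make live, tetracycline-sensitive E. coli the main larval treatment, alongside dose-matched heat-killed, LB and untreated groups. Keep the adult challenge and three trials of twenty per group and sex, analyzing colony counts by treatment and sex with trial as a block. Beforehand, run a short dose titration to find a live inoculum that leaves emergence close to that of LB controls. Also plate a few unchallenged adults with and without tetracycline, checking for resistant background and persisting E. coli, so you know whether the blood cells you go on to study are still responding to an infection.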